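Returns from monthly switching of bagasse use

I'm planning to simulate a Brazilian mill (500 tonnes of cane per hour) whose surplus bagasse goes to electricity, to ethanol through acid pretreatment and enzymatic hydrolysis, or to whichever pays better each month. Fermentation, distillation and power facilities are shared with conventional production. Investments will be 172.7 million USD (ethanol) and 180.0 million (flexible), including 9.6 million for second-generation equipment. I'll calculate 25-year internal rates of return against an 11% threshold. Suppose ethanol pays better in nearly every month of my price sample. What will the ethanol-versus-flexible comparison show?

The two designs will give similar returns, with the ethanol-only mill slightly ahead, probably by roughly half a percentage point of internal rate of return.

Switching earns extra money only in months when electricity pays better. If those months are rare, the flexible mill sends its surplus bagasse to ethanol almost all the time, and its operating cash flow is nearly the same as that of the dedicated mill. However, it costs 7.3 million USD more, an increase of about 4.2%.

Recovering that sum over 25 years at 11% requires roughly 0.87 million USD of additional net cash each year, before any extra maintenance. The few electricity months would have to supply all of this through their margin over ethanol. That would take exceptional power price spikes, and occasional modest reversals will fall short.

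For scale, with level and equal annual cash flows, an ethanol mill returning 11% would correspond to a flexible mill returning about 10.4%. Whether either clears your threshold depends on the actual prices, yields and operating costs. Most of the investment and revenue belongs to the conventional operation they share, so they will fall on the same side of 11% unless the ethanol design only just passes. Under your sampled prices, the option to switch is used too seldom to repay its cost.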